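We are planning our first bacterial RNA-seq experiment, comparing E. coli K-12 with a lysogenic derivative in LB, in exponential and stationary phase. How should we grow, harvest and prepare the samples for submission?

I'd grow four independent cultures per strain and sample each in both phases, giving 16 samples.

1. Confirm the lysogen by PCR and compare full 24-hour growth curves, so you can harvest at matching stages. Lysogens of the O104:H4 Stx2a phage or a close relative can grow normally, then lose most of their OD early in stationary phase, probably through prophage induction. Other phages may not do this, so check which yours is.
2. Dilute overnights from separate colonies 1:1,000 into 25 ml of LB in 250 ml flasks. Shake at 37°C, or 30°C for a temperature-inducible prophage, using one batch of medium.
3. Harvest about 2 ml at OD600 0.3, and 0.5 ml at a fixed stationary time, such as 16 hours. If the lysogen's OD falls, harvest both strains before the drop, or you will be sequencing survivors and lysing cells.
4. Mix immediately with two volumes of RNAprotect Bacteria, since transcripts change within minutes. Leave for five minutes, pellet and store at −80°C.
5. Extract with lysozyme and a column kit, then treat with DNase, balancing strains across batches. Use TRIzol if you also want small RNAs.
6. Aim for 1 µg of RNA, A260/280 near 2.0 and RIN above 8, although stationary samples may score lower. Check the facility's requirements and ship on dry ice.
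7. Request stranded libraries with bacterial rRNA depletion, not poly(A) selection, and about 10 million reads each.

Include the prophage in your mapping reference. It is also worth titring free phage at each harvest, because a few spontaneously induced cells can make lytic genes look active across the whole population.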